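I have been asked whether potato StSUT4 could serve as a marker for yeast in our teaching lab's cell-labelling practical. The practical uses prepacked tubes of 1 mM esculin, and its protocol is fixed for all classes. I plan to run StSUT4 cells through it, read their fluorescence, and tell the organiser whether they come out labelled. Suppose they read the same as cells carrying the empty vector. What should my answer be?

My first thought is that this transporter can look dead when it works. In yeast, StSUT4 can sit at empty-vector background with 1 mM esculin and rise clearly above it with 8 mM. If I had to say whether the protein functions, I would start at 8 mM and pH 5 with sucrose competition. Since results differ between labs, I would also check it once at both concentrations.

But the organiser only wants to know whether these tubes will label these cells. The concentration is fixed, so uptake at 8 mM would be of no use to the class. The ordinary run answers the question, and it also shows how the strain behaves in our hands.

I will grow StSUT4, empty-vector and SUT1 cells side by side and pellet similar amounts of each. I will resuspend each pellet in 200 µL of the practical's 1 mM esculin, leaving its buffer unchanged, and shake for 60 minutes at 30 °C. Next I will spin at 1,300 × g for five minutes and wash twice with 200 µL of phosphate buffer, so that dye outside the cells is not counted. After resuspending them, I will read fluorescence at 367 nm excitation and 454 nm emission and divide each reading by its OD600.

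The empty vector tells me what unlabelled cells look like. SUT1 tells me that the tubes and the reader work, so if it fails I will fix the assay and repeat the run. I need nothing more from that control, because I am making no claim about whether StSUT4 can transport sucrose.

With SUT1 bright and StSUT4 at background, I will report that StSUT4 does not label yeast under this protocol and that the practical needs a different marker.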